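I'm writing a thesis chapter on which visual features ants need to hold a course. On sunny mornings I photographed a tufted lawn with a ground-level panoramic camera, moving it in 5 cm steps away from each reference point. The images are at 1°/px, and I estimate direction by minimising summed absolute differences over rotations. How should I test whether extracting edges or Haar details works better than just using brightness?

Give brightness a fair chance first. Sunny sky against dark tufts can dominate pixel differences, whereas both your feature maps suppress uniform sky automatically. Pick a histogram threshold, check by eye that it selects only sky, and replace those pixels with zero in every photograph. Provided this weakens the sky-to-grass contrast, use it as your main comparator, with unedited brightness reported too. At your resolution, brightness may climb from roughly worst to joint best. If a feature beats only the unedited version, your chapter cannot call it superior to pixel intensities.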